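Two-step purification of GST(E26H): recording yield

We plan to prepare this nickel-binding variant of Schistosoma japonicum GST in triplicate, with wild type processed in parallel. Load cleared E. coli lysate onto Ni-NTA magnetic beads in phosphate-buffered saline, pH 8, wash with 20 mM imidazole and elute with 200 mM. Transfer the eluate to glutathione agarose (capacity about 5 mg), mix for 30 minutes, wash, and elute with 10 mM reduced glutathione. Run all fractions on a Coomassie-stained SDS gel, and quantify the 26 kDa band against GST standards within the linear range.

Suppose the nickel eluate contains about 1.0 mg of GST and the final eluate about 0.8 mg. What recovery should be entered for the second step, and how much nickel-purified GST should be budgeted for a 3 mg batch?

Enter 80% recovery for the second step (0.8 mg from 1.0 mg), and budget about 3.75 mg of nickel-purified GST for a 3 mg batch, or 4 mg for a small margin. That load is within the resin's stated 5 mg capacity.

The eluate brings 200 mM imidazole with it, but imidazole does not compete appreciably for the glutathione site, and GST binds well in such buffers near pH 8. No buffer exchange is needed. Losing 20% across binding, washing and elution is ordinary, and the measured recovery already includes any effect of the buffer. Record the mean and spread of the three preparations, and keep the loading conditions similar when scaling up.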